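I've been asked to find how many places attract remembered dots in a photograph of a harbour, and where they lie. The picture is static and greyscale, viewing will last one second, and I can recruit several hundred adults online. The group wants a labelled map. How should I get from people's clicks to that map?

Fitting a few prototypes is tempting, but I would have to supply part of the answer before seeing any data. A fit accommodates a wrong premise by bending whatever remains adjustable. Models of microbial nitrogen conversion can match their data while supposed isotope constants drift with the water's labelling, probably because those constants take up oxygen exchange that the model misses.

My prototype positions would bend likewise. An elongated region along the quay could collapse to a point, and two neighbouring boats could share one, so I would report too few attractors in the wrong places. Moving the traditional four to the corners would preserve the faulty premise.

I'll estimate the full density by serial reproduction instead: 500 random starts, each answer handed to someone new, about 20 times and longer if the map is still changing. From what is known of this task, I expect regions of varying strength near edges and vertices. I'll smooth at 0.04 of image size, retain peaks that withstand different widths and a split of the chains, and label the count as specific to that smoothing and one-second viewing.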